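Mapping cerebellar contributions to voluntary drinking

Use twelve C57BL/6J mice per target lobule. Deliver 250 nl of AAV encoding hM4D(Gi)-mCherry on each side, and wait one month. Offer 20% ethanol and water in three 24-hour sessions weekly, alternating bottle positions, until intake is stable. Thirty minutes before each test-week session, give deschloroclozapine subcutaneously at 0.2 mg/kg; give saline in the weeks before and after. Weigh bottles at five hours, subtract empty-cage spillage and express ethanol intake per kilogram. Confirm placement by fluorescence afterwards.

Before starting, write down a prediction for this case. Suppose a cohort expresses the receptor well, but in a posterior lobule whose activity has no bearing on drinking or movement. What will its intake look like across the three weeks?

The receptor in this cohort silences tissue that doesn't matter for drinking, so any change would have to come from the drug or the procedure.

Deschloroclozapine could in principle alter drinking through native monoamine or muscarinic receptors. However, it binds hM4D(Gi) far more tightly than most of these, isn't converted to clozapine, and 0.2 mg/kg is only about twice the usual mouse dose. It would need to shift five-hour intake by very roughly a fifth to stand out in twelve mice, which is unlikely when brain levels are falling over much of that window.

The drug always comes in the middle week, so escalation or injection stress could also look like a treatment effect. But intake has already stabilised, every week includes injections, and the flanking saline weeks would expose drift. At most, the first injections might cause a brief dip.

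I would write down that intake stays essentially flat across saline, deschloroclozapine and saline weeks, at very roughly 4 to 7 g/kg per five hours depending on sex and timing in the light cycle. Water intake and ethanol preference should also hold steady, with no rebound afterwards. That would make this cohort a useful drug and surgery control for the other lobules.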